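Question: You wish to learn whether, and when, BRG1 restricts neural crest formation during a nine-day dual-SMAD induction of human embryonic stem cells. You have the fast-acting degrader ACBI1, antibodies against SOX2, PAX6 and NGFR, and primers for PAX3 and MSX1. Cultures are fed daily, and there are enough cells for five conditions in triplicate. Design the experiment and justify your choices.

Model answer: The experiment must disable a regulator in time for a decision that may occupy only the first hours after a signal. Speed of degradation doesn't guarantee this. Function probably trails behind dosing, through either residual protein or delayed changes in chromatin.

Here the signal is the induction medium. ACBI1 begun with it, or afterwards, leaves crest and dorsal markers at control levels, inviting the false conclusion that BRG1 doesn't restrict crest. Begun 24 hours beforehand, it raises both.

The five conditions are therefore DMSO, continuous treatment from day −1, continuous treatment from day 0, treatment from day −1 to day 0, and treatment from day −1 to day 3. Use 0.5 µM, replaced daily. Confirm BRG1 loss and retained OCT4 and NANOG at induction, and BRG1 recovery within 24 hours of washout. On days 6 and 9, measure both transcripts and count NGFR-positive cells lacking SOX2 and PAX6.

The two continuous arms test onset, while the washouts test duration. Expect day 0 washout to give no crest and day 3 washout to match the full treatment, showing that depletion must both precede induction and extend into it.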